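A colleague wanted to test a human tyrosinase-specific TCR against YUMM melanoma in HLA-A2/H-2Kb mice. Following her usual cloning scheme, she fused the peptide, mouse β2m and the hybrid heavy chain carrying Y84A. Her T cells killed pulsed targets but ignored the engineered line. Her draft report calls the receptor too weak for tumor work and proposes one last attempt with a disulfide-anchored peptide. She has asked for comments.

The draft blames the receptor for what may be a construct failure. Chimeric single-chain trimers containing mouse β2m and Y84A can be invisible to a functional TCR. The disulfide trap can fail just as completely, so a second negative would settle nothing.

She should rebuild with human β2m, restore tyrosine 84 and add H74L, using mature numbering. The reading frame should contain the human β2m leader, peptide, a 15-residue glycine-serine linker free of cysteine, mature human β2m, a 20-residue glycine-serine linker and the anchored hybrid chain. This has the best support, but that support is sparse and does not identify the responsible change.

She should then verify surface human β2m and repeat the killing and cytokine assays, sampling neat supernatant too. Her controls should be an irrelevant-peptide trimer, pulsed cells with untethered heavy chain, and a near-nonbinding TCR to reveal overgenerous presentation. Continued silence would call for testing β2m origin and groove mutations independently. If recognition appears, she should confirm that the line grows like its parent in the mice before starting therapy.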